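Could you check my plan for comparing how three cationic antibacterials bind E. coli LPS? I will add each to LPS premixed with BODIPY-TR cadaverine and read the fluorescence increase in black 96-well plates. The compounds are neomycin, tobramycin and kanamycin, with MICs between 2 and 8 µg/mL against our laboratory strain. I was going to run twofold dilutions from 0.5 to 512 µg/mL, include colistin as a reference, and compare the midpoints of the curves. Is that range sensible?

Yes, go ahead with the wide series. Such a range can mislead with surfactant-like compounds, such as long-tailed monoamines, whose signal may fall from about twice the MIC. The probable reason is that they form mixed micelles with LPS, in which released probe collects and quenches itself. Your three compounds are aminoglycosides, which are very water-soluble polycations with no lipid tail. They will not form those micelles, so there is no reason to stop at the MIC, and doing so could cost you the plateau you need for fitting.

1. Prepare one batch of LPS and probe for all three drugs. Keep the buffer, pH and incubation time the same, since salt and protonation affect electrostatic binding.
2. Run your twofold series in triplicate. Convert the doses to molar units, allowing for the sulfate and water content of each powder.
3. Include wells of LPS plus probe alone, which give F0, and wells that also contain excess colistin, for example 60 µg/mL, which give Fref.
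4. Include each drug with probe but without LPS to check for direct effects on the dye.
5. Convert each sample reading F to a percentage of the colistin response with 100 × (F − F0)/(Fref − F0).
6. Plot the response against log concentration and inspect the curves as usual. If one is still climbing at the top dose, extend the series or report that its plateau was not reached.
7. Fit a sigmoidal curve to each complete series. Let the upper plateau vary, because these drugs need not release as much probe as colistin does.

Report each midpoint with its confidence interval and maximum response. Where the maxima are similar, a lower molar midpoint indicates stronger apparent binding under your assay conditions.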